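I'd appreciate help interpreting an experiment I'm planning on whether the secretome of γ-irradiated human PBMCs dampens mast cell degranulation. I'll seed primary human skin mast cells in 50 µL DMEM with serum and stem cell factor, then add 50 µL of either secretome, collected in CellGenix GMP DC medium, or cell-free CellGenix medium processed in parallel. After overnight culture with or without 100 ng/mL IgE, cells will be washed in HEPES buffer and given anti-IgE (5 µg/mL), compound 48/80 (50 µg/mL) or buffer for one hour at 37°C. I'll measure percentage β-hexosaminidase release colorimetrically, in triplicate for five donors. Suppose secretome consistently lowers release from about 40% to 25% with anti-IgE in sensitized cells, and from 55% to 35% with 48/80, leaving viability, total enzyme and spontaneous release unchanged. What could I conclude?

CellGenix medium makes up half the overnight culture, so it could shift mast cell responsiveness by itself. However, your controls receive the same proportion, processed in parallel, and both groups are washed before stimulation. Any effect of the medium is therefore shared, and the difference reflects what the PBMCs contributed.

Unchanged viability and total enzyme argue against cell loss or depleted granule stores, while unchanged spontaneous release argues against leakiness. Anti-IgE acts through FcεRI, whereas 48/80 acts mainly through MRGPRX2, so poorer IgE loading alone cannot explain both reductions. Inhibition of a shared step, such as calcium signalling or granule fusion, would fit, as would separate effects on each pathway. Average the triplicates and analyse the five donors as pairs.

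You could conclude that overnight exposure to the secretome dampens both IgE-dependent and IgE-independent degranulation of primary human skin mast cells, by a little over a third relative to vehicle, and that the effect persists after washing without evident toxicity.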